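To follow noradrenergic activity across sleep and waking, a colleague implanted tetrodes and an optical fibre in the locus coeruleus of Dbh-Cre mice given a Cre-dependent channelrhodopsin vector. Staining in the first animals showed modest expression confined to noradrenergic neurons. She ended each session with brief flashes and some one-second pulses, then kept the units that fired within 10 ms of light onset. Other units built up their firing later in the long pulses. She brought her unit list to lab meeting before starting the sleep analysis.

Her list probably omits real noradrenergic cells. These neurons charge slowly, and one with a small photocurrent can need tens of milliseconds or more to fire. A 10 ms cutoff thus selects largely for expression strength. In retrogradely labelled rats, expect such rules to lose about a third to a half of light-excited units, although the fraction in her mice may differ.

The cutoff is meant to reject synaptically excited cells. Her opsin is restricted to noradrenergic neurons, however, and activating those appears to inhibit untransduced neighbours. Consistent late responders should count as tagged.

We recommended piloting and then fixing this procedure:

1. Collect two minutes of baseline and look for broad spikes. If anaesthetised recordings are available, check for a burst and pause after contralateral hindpaw pinch. Use light to reveal silent cells.
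2. Apply ten to twenty 1 s blue pulses at about 20 mW, separated by 15–20 s, or longer if recovery is incomplete.
3. Pair each pulse's spike count with that from the second before. Accept consistent increases at p < 0.01 on a paired permutation test, provided evoked spikes match spontaneous ones in shape.
4. Mark unchanged or suppressed units untagged if nearby responses confirm illumination. Use ambiguous only for poor isolation, erratic responses or uncertain light delivery.
5. Measure latency, jitter and spike probability with twenty pulses each at 5, 20, 100 and 200 ms, spaced by 3–5 s. Poor locking never overturns a tag.

Because stimulation can wake a mouse, she should look for simultaneously recorded units that stay unresponsive, which argue against general arousal or heating. Opsin-free mice will test for light artefacts, and every animal needs dopamine β-hydroxylase staining.

The reasoning rests on limited rat data, and laboratories disagree, so it may not transfer. She should check whether light excites opsin-negative neighbours in slices from her mice, and use collision testing where a particular identity is critical.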